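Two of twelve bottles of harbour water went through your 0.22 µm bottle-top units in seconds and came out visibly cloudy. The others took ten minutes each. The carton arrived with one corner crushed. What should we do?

Those two units almost certainly had cracked membranes or broken seals, probably from the damage to the carton. An intact 0.22 µm membrane won't pass visibly cloudy water, and ten minutes is plausible for harbour samples.

Treat both filtrates as unfiltered. If you need only the water, refilter it through units from an undamaged carton into fresh sterile receivers. If you're measuring dissolved constituents, refilter promptly and flag the delay, or resample. If you wanted the material on the membranes, those two are not quantitative and should be repeated.

The other ten are probably fine, but a small leak wouldn't necessarily show as cloudiness. Compare their filtration times and check for cells by SYBR staining against filtrate from a sound unit. Even intact membranes pass some of the smallest marine bacteria, so look for counts well above that control. If sterility matters, autoclave the water as well.

Set aside the unused units from that carton and keep the two failures. Send us the lot number, order number and photos of the carton and units with a request for replacements, and do so soon, since shipping claims often have deadlines.

If you must use the remaining units meanwhile, reject any with cracks or torn wrapping, then run a little sterile water through each under vacuum. An intact wet membrane won't pass air once the funnel empties, so discard any that keeps sucking air or bubbling.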